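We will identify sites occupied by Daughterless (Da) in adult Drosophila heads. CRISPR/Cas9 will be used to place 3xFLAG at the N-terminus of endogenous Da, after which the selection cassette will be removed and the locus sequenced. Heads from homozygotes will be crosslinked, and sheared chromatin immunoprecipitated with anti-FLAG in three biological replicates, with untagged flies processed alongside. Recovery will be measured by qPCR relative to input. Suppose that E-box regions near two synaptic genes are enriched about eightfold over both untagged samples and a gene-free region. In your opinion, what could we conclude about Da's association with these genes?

My first question is whether tagged Da is a fair stand-in for the native protein. Da has activation regions in its amino-terminal portion, so a tag there could conceivably change how strongly it activates transcription. But this experiment measures occupancy, which depends mainly on the basic helix-loop-helix domain much further along the protein. To mislead me, a peptide of about two dozen residues would have to send Da to sites that it normally leaves empty, and a modest change in activation would not do that. Expression comes from the endogenous locus with the cassette removed, so overexpression is also unlikely. Moreover, Da is essential for development, and these homozygous adults have reached adulthood with only the tagged form. That does not prove every function is intact, but it makes serious impairment improbable.

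I also wonder whether the regions could be recovered nonspecifically, since open chromatin near active genes tends to appear in immunoprecipitates. The untagged flies have essentially the same chromatin and meet the same antibody and beads, so they account for stickiness and FLAG cross-reactivity. The gene-free region shows that the tagged samples do not simply yield more DNA everywhere. Some incidental crosslinking of Da to accessible DNA remains possible, and an active region without E-boxes would measure it. Still, it would have to account for nearly all of an eightfold enrichment at regions containing Da's recognition motif, which seems the less likely explanation.

I would conclude that Da occupies these regions near both synaptic genes in adult heads, making the genes good candidates for direct regulation. The resolution is that of the sheared fragments, typically a few hundred base pairs, so I could not assign binding to a particular E-box or identify the dimer partner or cell type. Showing that Da activates or represses these genes would require expression measurements after depleting Da or mutating the sites.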